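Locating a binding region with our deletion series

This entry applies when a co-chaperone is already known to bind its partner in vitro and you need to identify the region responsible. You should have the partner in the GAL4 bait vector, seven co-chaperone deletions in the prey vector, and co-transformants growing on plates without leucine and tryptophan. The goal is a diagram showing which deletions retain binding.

Streaking a handful of colonies is customary, but it can miss true binders, which sometimes activate reporters in only 5–20% of co-transformants.

1. Patch 50–100 colonies per pair onto reporter medium, so that rare responders appear.
2. Keep them separate, because pooling conceals the responding fraction.
3. Count the undeleted parent first, since low fractions are thinly documented and yours may be high.
4. Score equally many colonies of both empty-vector controls to establish background.
5. Accept an excess that recurs after fresh transformation, because real binding need not give uniform growth.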